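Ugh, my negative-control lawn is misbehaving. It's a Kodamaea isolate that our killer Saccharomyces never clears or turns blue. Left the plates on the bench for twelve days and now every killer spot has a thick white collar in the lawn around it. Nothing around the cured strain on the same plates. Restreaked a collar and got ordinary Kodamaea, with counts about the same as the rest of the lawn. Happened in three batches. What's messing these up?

Probably nothing is wrong with the plates. Kodamaea ohmeri can respond to Klus killer Saccharomyces with a late white halo rich in elongated cells, without clearing, blue staining or loss of viability. Three batches, with nothing around the cured strain, suggest the same kind of response, though it may not hold for every strain or toxin. A shape change could vanish on restreaking and leave counts normal.

Photograph the plates today, and suspend cells from the collar, distant lawn and lawn beside the cured spot in buffered saline. Under the microscope, count elongated versus normal cells using a fixed shape criterion, across about ten independent replicates. Look for filaments, clumps and cell size. Compare equal-sized agar plugs too, because a whole clump counts as one colony and can hide extra growth. Small Saccharomyces-like cells would suggest the killer is spreading, though your restreak argues against that.

The main alternative is that the cured strain also differs in metabolism, so the killer feeds or starves the lawn or shifts its pH differently, which can also cause elongation. Check that the cured strain grows on glycerol, since curing can produce petites, and compare surface pH around the spots.

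Whether toxin alone is enough is uncertain, so put concentrated cell-free killer supernatant into wells in a fresh lawn, alongside boiled killer and cured-strain supernatants. Confirm activity on a sensitive lawn, keep everything near 20 °C, and watch for twelve days. A collar only with active supernatant implicates the toxin. If none forms, repeat with live spots of several independently cured clones, as continuous exposure may matter.

It remains a usable control for killing at your normal reading time, but don't call it unaffected. Record inhibition, death and shape change separately.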